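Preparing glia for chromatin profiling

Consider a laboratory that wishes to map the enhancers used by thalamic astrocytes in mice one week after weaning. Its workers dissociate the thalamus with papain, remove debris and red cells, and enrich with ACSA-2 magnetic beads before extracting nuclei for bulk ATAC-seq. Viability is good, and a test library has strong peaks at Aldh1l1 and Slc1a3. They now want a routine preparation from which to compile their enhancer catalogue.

Strong marker peaks establish that astrocytes are plentiful, but other cells in the tube contribute peaks too. In forebrain of this age, ACSA-2 enrichment may deliver only three astrocytes in every five cells. Most of the others are O4-positive oligodendroglia, probably captured because some express the antibody's target, ATP1B2. Their enhancers would enter the catalogue under the wrong cell type.

The decisive measure is to remove them before any ACSA-2 beads are present. The following amounts suit up to ten million cells and should be checked against the kit instructions. Work in chilled PBS containing 0.5% BSA, incubate at 2–8°C, and centrifuge for 10 minutes at 300 × g.

1. Pool enough tissue to allow for losses, starting with about five animals, and prepare the cleared suspension as before.
2. Treat with Fc blocking reagent for 10 minutes.
3. Incubate for 15 minutes with the recommended dose of anti-O4 beads. Wash, pellet and take up in 500 µL.
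4. Apply to a rinsed MS column in the magnet, followed by three 500 µL washes. **Save all the liquid that emerges, because it contains the astrocytes.**
5. Pellet these cells and incubate for 15 minutes with 10 µL of ACSA-2 beads in a final 100 µL. Wash, pellet and take up in 500 µL.
6. Apply to a new column, wash three times, and elute in 1 mL outside the magnet. Repeat with one more column.
7. Set aside a sample for ACSA-2, O4 and viability staining, and extract nuclei from the rest.

A reasonable target is 85% astrocytes, although the evidence is slim and may not transfer to thalamus. Begin by processing half a suspension without depletion and comparing purity and yield. Omit depletion if O4-positive cells are already scarce. If well over 5–10% persist after it, adjust the bead dose or deplete again. Microglia are not removed by this step, so both microglial and myelin-gene peaks need independent confirmation.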